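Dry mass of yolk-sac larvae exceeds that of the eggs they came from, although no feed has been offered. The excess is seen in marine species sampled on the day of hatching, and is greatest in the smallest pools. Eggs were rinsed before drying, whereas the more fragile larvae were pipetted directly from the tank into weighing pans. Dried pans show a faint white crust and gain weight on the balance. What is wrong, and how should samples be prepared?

The excess is almost certainly sea salt. Seawater carried over with the larvae leaves about 35 µg of salt per microlitre, so a single microlitre can rival the dry mass of a small larva. A similar droplet in each pan inflates the smallest pools most, and the crust absorbs moisture, which explains the drift on the balance. Unfed larvae should weigh less than their eggs, having shed the chorion and respired some yolk.

Prepare eggs and larvae identically:

1. Dry foil pans at 60 °C, cool them in a desiccator and tare them on a microbalance. For ashing, first combust them at 450 to 500 °C.
2. Anaesthetise and count the larvae, then collect them on a small nylon sieve of about 100 to 200 µm, kept in liquid to limit damage. Aim for at least 0.5 to 1 mg dry mass per pool, with equal numbers in replicates.
3. Dip the sieve through two or three baths of cold ammonium formate at about 3%, for a few seconds each. This is roughly isosmotic with seawater and largely volatilises on drying. Very brief distilled water dips also work, but longer exposure leaches solutes and can rupture yolk sacs.
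4. Blot the mesh from below and transfer the larvae with a fine brush, discarding any that are damaged.
5. Dry at 60 °C to constant mass, usually 24 to 48 hours, cool in a desiccator and weigh promptly, one pan at a time.
6. Include blanks containing a similar carryover of the final rinse.

To verify the method, plot total mass against number of larvae for several pool sizes. The intercept should be near zero, whereas a positive one indicates residue.

Existing samples may be partly rescued by ashing at 450 to 500 °C for about four hours and comparing ash-free dry mass between eggs and larvae. Sea salts lose some bound water on ignition, so correct with seawater blanks and treat those values as approximate.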